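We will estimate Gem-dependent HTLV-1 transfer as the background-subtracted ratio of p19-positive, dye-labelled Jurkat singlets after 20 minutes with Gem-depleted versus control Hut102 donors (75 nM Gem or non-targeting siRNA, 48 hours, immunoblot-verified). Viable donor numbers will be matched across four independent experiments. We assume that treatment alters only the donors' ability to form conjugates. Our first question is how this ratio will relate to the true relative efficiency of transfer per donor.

The ratio should approximate the true relative efficiency of transfer per donor. A value of 0.5 will mean that Gem-depleted donors transfer p19 about half as efficiently as controls, and a value near 1 will mean that this degree of depletion has little effect.

Under our assumption, treatment changes how many conjugates form, while the p19 delivered per conjugate and the chance of detecting it stay the same. With viable donors matched and equal Jurkat inputs, the background-subtracted number of positive targets will therefore scale with the number of productive contacts.

Gating on singlets could seem to bias this comparison, because it discards Jurkat cells still attached to donors. However, if conjugates, once formed, behave alike in both arms, identical harvesting will release the same fraction of their targets. That loss lowers both counts by the same factor and cancels in the ratio. The gate also prevents p19 in an attached donor from being scored as transfer. Proportionality would weaken if most targets became positive, pulling the ratio towards 1, but a 20-minute contact makes that unlikely, and the control percentage will show it directly.

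We will calculate the ratio within each experiment and report the geometric mean and confidence interval across all four. One minus that ratio will estimate the fraction of p19 transfer lost at the knockdown achieved.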